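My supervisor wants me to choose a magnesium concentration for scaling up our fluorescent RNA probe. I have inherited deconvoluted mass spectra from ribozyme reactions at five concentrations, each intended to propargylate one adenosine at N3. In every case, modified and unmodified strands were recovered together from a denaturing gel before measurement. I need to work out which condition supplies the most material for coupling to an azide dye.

The ranking depends on counting +28 Da as product. The initial +38 adduct passes through a ring-opened formamide (+56) and deformylates during gel purification, so integrating only +38 would make good conditions look useless. Methyl and allyl would convert incompletely, whereas propargyl seems to finish. With the rate unknown, I will sum the +28, +38 and +56 signals and divide by that sum plus unmodified RNA. The +28 aminoimidazole still couples to azides, so I will test-click the best sample. Digest peaks at 260 nm could easily miss it.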